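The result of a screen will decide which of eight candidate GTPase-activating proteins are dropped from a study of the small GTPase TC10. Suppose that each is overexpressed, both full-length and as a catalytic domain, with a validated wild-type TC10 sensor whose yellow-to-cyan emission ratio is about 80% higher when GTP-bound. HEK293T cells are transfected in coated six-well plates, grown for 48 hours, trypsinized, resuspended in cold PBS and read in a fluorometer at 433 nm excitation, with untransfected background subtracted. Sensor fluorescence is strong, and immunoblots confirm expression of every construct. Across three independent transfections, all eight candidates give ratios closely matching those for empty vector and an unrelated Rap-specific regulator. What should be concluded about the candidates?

The fluorometer reports an average sensor conformation in cells that have been trypsinized, suspended and chilled. A GTPase-activating protein (GAP) can lower that ratio only if an appreciable share of the sensor would otherwise be GTP-bound at the moment of reading. The 80% range describes what the sensor can do, but does not show where these control cells sit within it.

Poor signal is an unlikely explanation, since fluorescence is strong and background was subtracted. Failed expression is excluded by the immunoblots. Autoinhibition could silence full-length proteins, but the isolated catalytic domains largely answer that concern.

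The starting level of GTP loading is harder to dismiss. Rho-family activity depends on adhesion and growth factor signals, and harvesting into PBS removes both. If nucleotide exchange falls while hydrolysis continues, the sensor drifts toward the GDP-bound state in every sample, erasing differences that existed on the plate. For illustration, with the GDP-bound ratio set at 1.00 and a roughly linear response, 50% loading gives 1.40, and a GAP that halves loading gives 1.20. At 5% loading, the same GAP moves the ratio from 1.04 to 1.02, which could easily pass for no change.

Empty vector and the Rap regulator are both negative controls, so they would agree in either case, and three transfections would simply reproduce the same floor. Nothing in the screen shows that a decrease was detectable. Uniform results from sixteen constructs fit a shared assay limitation at least as well as eight true negatives.

No candidate should be dropped on these data. That judgment is firm, although loss of loading during harvest is only a plausible cause. The screen should be repeated by imaging cells that remain attached and warm. A GDP-state mutant sensor should establish that the wild-type baseline lies well above the floor, and a known TC10 GAP, such as p50RhoGAP, should demonstrably lower it before any negative result counts.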